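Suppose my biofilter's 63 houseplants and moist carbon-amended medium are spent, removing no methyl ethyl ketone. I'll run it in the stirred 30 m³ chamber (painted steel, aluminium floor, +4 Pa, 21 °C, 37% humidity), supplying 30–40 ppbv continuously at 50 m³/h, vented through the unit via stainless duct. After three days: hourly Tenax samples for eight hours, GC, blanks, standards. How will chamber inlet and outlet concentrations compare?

With the biofilter removing nothing, I need some other sink or source to separate inlet from outlet. At 50 m³/h through 30 m³, the mixing time constant is 36 minutes, so three days gives about 120 air changes and the initial filling is long over.

Could the paint or the water in the unit still be taking up methyl ethyl ketone? It is quite soluble, but a spent medium has no net uptake left, and the walls have had three days to approach equilibrium. I'm supplying roughly 5 mg/h, so even a 10% deficit would need a continuing loss of 0.5 mg/h. That seems unlikely for conditioned paint, aluminium and stainless steel at a steady temperature. Watering could briefly add capacity, so I'd avoid it just before sampling.

I also wonder about leakage, but at +4 Pa air leaks outward at the chamber concentration. That reduces the flow through the duct without changing the concentration in it.

I therefore expect the outlet to match the inlet at about 30–40 ppbv, within sampling and GC scatter of roughly 5–10%. Individual hourly pairs may differ either way as the outlet lags drifts in supply, but the eight-hour mean should show essentially zero removal.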